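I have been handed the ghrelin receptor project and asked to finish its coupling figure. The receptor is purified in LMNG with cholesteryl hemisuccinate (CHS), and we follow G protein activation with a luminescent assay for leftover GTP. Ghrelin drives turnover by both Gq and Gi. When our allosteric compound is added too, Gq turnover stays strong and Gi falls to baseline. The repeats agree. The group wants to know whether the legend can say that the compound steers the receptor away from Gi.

What do all these wells have in common? The receptor is in a micelle. Detergent can remove coupling to one G protein under one ligand condition while leaving everything else working, even with CHS present. Reading GTP consumption by luminescence does nothing to change that. The healthy Gq signal and the tidy repeats cannot settle it, since they come from the same environment. I need this comparison in lipid before I write the legend.

1. I will find the temperature at which half of radioligand binding survives a 30-minute incubation, and work well below it.

2. I will titrate both ligands to establish saturation. Gq and Gi then each get four conditions: vehicle, ghrelin, compound, and both ligands.

3. The deciding step is to move part of the same preparation into bicelles and rerun all eight conditions beside the detergent set. I can start with 12% DMPC:CHAPSO at 2.8:1, checking that the detection reagents tolerate it.

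4. I will use Dunnett's test to compare each response with the vehicle baseline for that G protein in that environment. Ghrelin alone must still activate Gi in bicelles, or a blank with the pair tells me nothing.

5. I will test full-length receptor in cells, using IP1 for Gq and inhibition of forskolin-stimulated cAMP for Gi. The two ligands must be tested together there as well.

If Gi returns in lipid, the legend will say that its loss depends on the environment. If it stays absent in lipid and cells, we have support for ligand-directed selectivity. I cannot predict which, because the evidence for this detergent effect is narrow and its mechanism is unproven.

For now I can write: "In LMNG/CHS, Gi activation was undetectable with both ligands present. This may reflect the absence of a bilayer and requires testing in lipid."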